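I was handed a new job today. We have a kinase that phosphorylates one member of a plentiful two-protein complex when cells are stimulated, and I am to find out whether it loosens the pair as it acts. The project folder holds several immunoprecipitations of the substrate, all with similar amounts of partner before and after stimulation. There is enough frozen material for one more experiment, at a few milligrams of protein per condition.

Which molecules could actually change? Presumably those the kinase is touching. If it holds one complex in a hundred and half of those shed the partner, the total falls by half a percent. The old blots could never show that, and neither would a repeat.

So I will spend the material on pulling down the kinase. I need an antibody to total kinase, so that it works in resting cells too, and a small portion of lysate to check that binding survives the buffer. I will blot for kinase, substrate and partner, alongside inputs and an IgG control.

The number I want is partner divided by substrate in each eluate. If stimulation lowers it while substrate per kinase holds steady, the bound complexes differ in composition. If both subunits drop together, the kinase just holds less complex.

I must not overclaim. The kinase might prefer substrate that is already unpaired, and testing causation will take an inhibitor. An empty eluate could simply mean that binding is too brief to catch.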